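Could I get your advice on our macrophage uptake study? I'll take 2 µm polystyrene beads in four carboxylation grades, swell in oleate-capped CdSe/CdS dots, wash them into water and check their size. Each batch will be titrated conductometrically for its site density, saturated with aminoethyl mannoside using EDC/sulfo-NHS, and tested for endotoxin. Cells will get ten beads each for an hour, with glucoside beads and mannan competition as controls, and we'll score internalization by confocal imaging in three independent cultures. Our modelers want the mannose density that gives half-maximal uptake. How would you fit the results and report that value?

The fit will only be as good as its density axis, and your titration may not supply that. The dots bring oleate along with their fluorescence, and oleate is itself a carboxylate. Any that remains at the bead surface after swelling could be counted as a site, and water washes remove it poorly. EDC could also couple it to your mannoside, creating a sugar lipid that may later leave the bead for albumin or cell membranes. I can't tell how large this contribution is, but it would probably distort your lowest grade most.

Even the polymer's own carboxyls will not convert one for one. Activated esters hydrolyze, EDC leaves some dead-end adducts, and crowding can lower the yield on denser grades despite excess sugar. You therefore risk a smooth, reproducible curve whose midpoint is wrong by an unknown factor.

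Other concerns look smaller. Cadmium toxicity is unlikely from embedded dots within an hour, your size check covers lasting swelling, and endotoxin is tested. Glucoside beads and mannan address charge effects and specificity, though neither reveals how much mannose is present.

I would fit against mannose measured on the finished beads. Wash each batch with fatty-acid-free albumin and then buffer to remove loose lipid before it goes to either cells or analysis. Then acid-hydrolyze a counted aliquot and quantify the released mannose chromatographically, for which a billion beads should yield nanomoles. Fit internalized beads per cell, above the matching glucoside background, to a simple saturation curve with culture as the replicate, since four densities can barely support a free Hill slope. Report the midpoint as total bound mannose per square micrometer, with its confidence interval, for 2 µm beads at ten per cell for one hour. If the grades do not span both the rise and the plateau, give your modelers a bound instead.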